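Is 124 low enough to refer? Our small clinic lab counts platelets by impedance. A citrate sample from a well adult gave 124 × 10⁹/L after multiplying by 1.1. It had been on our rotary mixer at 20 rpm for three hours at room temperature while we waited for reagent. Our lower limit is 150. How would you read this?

The customary move is to allow 10–20% for citrate, but that is too little after hours of mixing. Gentle rotation clumps platelets and roughly doubles the loss seen in a resting tube. With impedance, expect about a third to be missing by three hours. Divide by the fraction remaining: 124 / 0.67 is roughly 185, so your patient is probably normal. Report 124 with that estimate marked as approximate, since losses vary between people and need checking on your analyzer. Before referring, redraw and count straight away, preferably in EDTA.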